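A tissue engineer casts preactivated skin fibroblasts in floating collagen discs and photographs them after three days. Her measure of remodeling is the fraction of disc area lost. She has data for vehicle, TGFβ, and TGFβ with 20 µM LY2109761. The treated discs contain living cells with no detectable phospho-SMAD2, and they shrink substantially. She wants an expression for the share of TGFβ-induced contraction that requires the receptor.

Measure contraction across a dose series, both with and without TGFβ, before calculating that share. The reason follows from what makes a disc shrink.

Let C be the area loss with vehicle and T the loss with TGFβ. At dose x, the drug removes a fraction b(x) of the induced response and adds some contraction of its own, s(x). Treating these as additive for illustration, the loss with TGFβ plus drug is

D(x) = C + [1 − b(x)](T − C) + s(x).

Rearranging gives the measured inhibition:

(T − D)/(T − C) = b(x) − s(x)/(T − C).

A single dose therefore reports b only if s is zero. Silent SMAD shows that the receptor is blocked, and viability excludes killing, but neither constrains s. LY2109761 can suppress remodeling around 2 µM and drive it through MEK–ERK at 20 µM. As s approaches T − C, complete blockade looks like no inhibition, and contraction traces a U against dose.

Discs given drug alone lose roughly C + s(x), which exposes the hidden term. The procedure follows.

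1. Verify that T clearly exceeds C, since their difference is the denominator.
2. Apply 0.25, 0.74, 2.2, 6.7 and 20 µM, starting 90 minutes before TGFβ, with equal DMSO of at most 0.2%.
3. Repeat the series without TGFβ. Contraction above C indicates a positive s.
4. Compute inhibition dose by dose, without forcing a monotonic fit.
5. Measure SMAD activity, death and the ratio of phosphorylated to total ERK. Estimate b at the lowest dose that silences SMAD and reduces contraction without raising the other two.
6. If high doses leave contraction intact, reduce the dose first, then try nontoxic MEK inhibition. This can remove both s and the TGFβ response, so it cannot separate them.

The concentrations come from one culture system and the presumed off-target action is unidentified, so locate the turning point in your own discs.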